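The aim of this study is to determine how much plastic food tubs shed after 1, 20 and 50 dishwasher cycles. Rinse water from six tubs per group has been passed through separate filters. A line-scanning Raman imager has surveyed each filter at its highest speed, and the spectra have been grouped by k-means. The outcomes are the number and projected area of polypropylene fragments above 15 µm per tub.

Both outcomes will be derived from darkfield photographs. High-speed spectra are often too weak to classify near fragment boundaries, so clustered regions shrink, split or vanish. Area usually suffers more than number.

Filters will be held flat and imaged so that the smallest target exceeds about 50 pixels. Crowded deposits will be remade with less material. Lightly blurred images will be thresholded locally, in separate passes for large and small fragments. Settings will be validated against hand-marked fields from every group, with misses and false detections tallied separately.

Each object will receive one central spectrum of about 20 s for library matching, and a subset will be probed at additional positions. We will count confirmed polypropylene fragments and total their optical areas. Where only a random n of N objects are measured, both totals will be multiplied by N/n.

Evidence on mapping losses is mixed and may not transfer to this imager. We will therefore overlay the existing maps on the photographs and report mapped area as a fraction of confirmed optical area for each group.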